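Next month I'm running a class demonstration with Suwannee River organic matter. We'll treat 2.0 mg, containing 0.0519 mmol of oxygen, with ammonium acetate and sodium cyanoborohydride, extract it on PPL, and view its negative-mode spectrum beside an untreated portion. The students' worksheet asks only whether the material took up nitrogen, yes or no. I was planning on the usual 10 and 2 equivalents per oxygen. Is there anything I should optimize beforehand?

Go ahead with 10 and 2 equivalents, with no optimization. Testing doses on either side is worthwhile when the amount of signal feeds a ketone estimate, since too much of both reagents can depress the recovered nitrogen-containing signal and look like too little. Your worksheet asks only whether uptake occurs. The standard dose shows that, and the answer doesn't depend on getting the largest possible signal.

Combine the sample with 40.0 mg of ammonium acetate in 1 mL of anhydrous methanol under argon. Half an hour later, add 6.52 mg of sodium cyanoborohydride, and leave it for two days at room temperature. Remove the methanol, take up the residue in 250 mL of pH 2 water, and pass it through a 1 g PPL cartridge. Do this yourself in a fume hood, as acid can release hydrogen cyanide. Carry the untreated portion through the same steps without reagents.

Have the class look for nitrogen-containing peaks 1.0316 Da above their precursors. If these are clearly stronger relative to their precursors than in the control, they should answer yes.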